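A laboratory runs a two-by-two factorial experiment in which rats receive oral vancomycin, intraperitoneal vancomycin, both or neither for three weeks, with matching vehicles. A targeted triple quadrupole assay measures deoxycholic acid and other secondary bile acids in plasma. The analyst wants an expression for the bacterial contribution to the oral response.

Assume additive effects on log concentration, relative to vehicle. Oral drug is barely absorbed, so its response is approximately M, the microbial effect. Injection gives S + fM, where S is systemic and f is the fraction of M that injection reproduces. Thus oral minus injected equals (1 − f)M − S.

Even with S = 0, recovering M requires f = 0. Renal clearance cannot guarantee that, and repeated intraperitoneal vancomycin can lower secondary bile acids too. Estimate M from oral versus vehicle instead. Because intestinal delivery remains unconfirmed, assay the injection-only rats' feces for drug.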